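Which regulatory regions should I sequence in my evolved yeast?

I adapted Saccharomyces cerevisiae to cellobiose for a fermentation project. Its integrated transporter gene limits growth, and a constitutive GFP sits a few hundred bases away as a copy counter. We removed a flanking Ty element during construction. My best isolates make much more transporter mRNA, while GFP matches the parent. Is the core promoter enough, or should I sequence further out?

Best answer: Sequence the promoter, but check transporter copy number alongside it. An amplified gene can give a perfectly parental sequencing trace.

Removing Ty took away an easy recombination route. Duplications can still form without it, and cellobiose gives cells no reason to include GFP. A breakpoint within those few hundred bases would produce just what you describe. Brighter GFP would have supported amplification, but normal GFP cannot exclude it.

Extract DNA from isolates kept on cellobiose, since extra copies can be lost off selection. Run qPCR inside the transporter and at a single-copy locus on another chromosome. Take transporter Ct minus reference Ct and subtract the parent's value. Calling that d, relative dosage is 2^(−d), provided both assays are nearly 100% efficient. Include several parental preparations to see the noise.

Now divide the mRNA fold increase by dosage. Extra copies and a result around one point to amplification alone, while a much larger result suggests a regulatory change too. If dosage and promoter are both parental, look upstream and at trans regulators. Bacterial experience won't tell you the odds in yeast, so test each isolate.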